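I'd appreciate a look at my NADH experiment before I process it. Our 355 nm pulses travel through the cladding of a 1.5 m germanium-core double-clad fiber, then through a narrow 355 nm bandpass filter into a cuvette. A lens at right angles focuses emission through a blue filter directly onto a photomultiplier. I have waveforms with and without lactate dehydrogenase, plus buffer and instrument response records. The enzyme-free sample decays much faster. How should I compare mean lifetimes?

You can use the standard calculation on each complete pulse. Fiber fluorescence becomes a problem when ultraviolet excitation and returning emission share a germanium-doped fiber. The launch end then sends an early burst to the detector, one round trip ahead of the sample's light, and you have to exclude it with a time gate. Your fiber only delivers light. The bandpass removes its fluorescence before the cuvette, and your lens collects emission by a separate path.

Subtract the constant baseline and inspect the buffer record for ordinary background. Integrate from before the rise until the decay has returned to baseline, covering five to seven lifetimes of the slowest component. Calculate τ = ΣtI(t)/ΣI(t) − t₀, with I the signal and t₀ your instrument response centroid. Verify the timing with a known dye, then compare these intensity-weighted means across replicate preparations.

Keep the fast early emission. Free NADH has a lifetime of roughly 0.4 ns, and binding to the enzyme lengthens it, so a faster decay without enzyme is what you should expect.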